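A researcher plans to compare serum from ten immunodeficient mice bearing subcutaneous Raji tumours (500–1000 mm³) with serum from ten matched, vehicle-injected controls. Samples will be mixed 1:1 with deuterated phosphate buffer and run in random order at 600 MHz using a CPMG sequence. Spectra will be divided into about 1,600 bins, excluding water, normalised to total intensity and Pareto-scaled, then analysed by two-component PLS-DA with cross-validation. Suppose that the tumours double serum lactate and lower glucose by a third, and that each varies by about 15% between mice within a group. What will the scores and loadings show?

With about 1,600 bins and only 20 mice, PLS-DA could separate even randomly labelled groups, so a split in the scores plot means little by itself. Overfitting would drive the result if the real differences were comparable to chance variation. Here, doubling lactate moves the group mean by roughly four to five within-group standard deviations, and the glucose fall amounts to about two and a half. Both metabolites give strong signals across several correlated bins, and Pareto scaling leaves these with much more weight than baseline noise. The real differences should therefore dominate the model and predict held-out mice well.

The scores should show two clearly separated groups along the first component, with little or no overlap. The second component will mostly describe variation within groups. Cross-validated Q² should be high, and well above the values obtained with shuffled labels.

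In the first-component loadings, the lactate doublet at 1.33 ppm should be the strongest feature pointing towards the tumour group, accompanied by its quartet at 4.11 ppm. Glucose should point towards the controls, across about 3.2–3.9 ppm and at the anomeric signal at 5.23 ppm. Its 4.64 ppm signal may be lost with the water region. Total-intensity normalisation may give unchanged metabolites small loadings, although the opposing lactate and glucose changes partly cancel in the total.

The separation will reflect real metabolism, with higher lactate and lower glucose in the tumour-bearing mice.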